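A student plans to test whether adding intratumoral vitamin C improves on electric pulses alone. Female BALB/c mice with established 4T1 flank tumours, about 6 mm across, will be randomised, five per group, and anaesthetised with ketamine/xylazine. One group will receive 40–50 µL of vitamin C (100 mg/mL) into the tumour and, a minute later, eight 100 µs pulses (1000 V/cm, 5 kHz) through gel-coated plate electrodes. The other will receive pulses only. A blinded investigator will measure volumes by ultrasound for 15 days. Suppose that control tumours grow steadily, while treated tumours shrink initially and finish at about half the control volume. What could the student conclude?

Your controls receive no injection, so I would first ask whether the needle and fluid could cause the shrinkage. A 6 mm tumour holds roughly 110 µL, making 40–50 µL a substantial addition that will stretch the tissue and partly leak out. However, a needle track destroys very little tissue, and the pressure soon dissipates. To explain your result, that brief injury would have to kill something like half the tumour or delay growth by several days. That is unlikely in aggressive 4T1 tumours, which generally keep growing after saline injections. A saline-plus-pulses group would be tidier, but I would not expect it to erase the difference.

The other consideration is how the solution acts. At about 0.5 M, it is strongly hypertonic, and also acidic unless neutralised. Either property could contribute appreciably to local killing, as could ascorbate's own pro-oxidant activity without any pulses. These are all effects of the preparation you are adding, so they limit claims about mechanism without undermining your comparison.

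Provided the difference is clear against the variation between mice, you could conclude that adding this vitamin C injection improves tumour control over pulses alone, causing initial regression and roughly halving volume at day 15. Report the formulation and pH. You could not yet claim synergy, or that the pulses worked by driving ascorbate into cells. Synergy would need vitamin-C-only and untreated groups, while attributing the benefit specifically to ascorbate would need a vehicle matched for pH and osmolality.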